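Does recovering something with cells prove that it belongs to them? When antibody-like proteins are selected on cultured cells, some stick to the matrix deposited around the cells and are harvested as apparent cell binders. Testing the library on cell-free matrix exposes them. Any bulk harvest can carry such bystanders, and a control without cells helps to measure them.

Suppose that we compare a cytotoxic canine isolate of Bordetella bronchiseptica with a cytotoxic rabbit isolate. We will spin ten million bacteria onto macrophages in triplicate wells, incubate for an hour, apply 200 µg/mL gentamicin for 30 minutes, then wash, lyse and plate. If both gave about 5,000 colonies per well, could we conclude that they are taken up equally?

A whole-well lysate is also a bulk harvest, so bystanders add to its yield. Living surface bacteria are our matrix binders, and they could bury a real difference, since true recovery can be 0.01% of input. Equality would be unproven. Our cell-free control serves to find a dose that eliminates the background.

1. Start at 1 mg/mL gentamicin. Limited evidence indicates that a 30-minute kill can need this much, tenfold the standard enteric dose.
2. Treat each isolate's full inoculum without cells at 0.25–2 mg/mL for 30 minutes. Wash and plate all of it.
3. Select the lowest dose that reproducibly yields nothing.
4. Compare the isolates at that dose without spinning, because forced contact speeds damage and lets gentamicin reach internal bacteria.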